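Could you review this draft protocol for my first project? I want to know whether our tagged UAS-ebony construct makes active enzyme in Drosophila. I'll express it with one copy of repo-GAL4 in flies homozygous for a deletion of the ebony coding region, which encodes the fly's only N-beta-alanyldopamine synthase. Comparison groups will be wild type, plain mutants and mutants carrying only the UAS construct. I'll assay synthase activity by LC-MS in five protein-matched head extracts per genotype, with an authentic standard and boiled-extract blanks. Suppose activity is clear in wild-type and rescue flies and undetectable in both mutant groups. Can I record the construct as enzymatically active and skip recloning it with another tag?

Calling the construct active requires that the LC-MS signal is N-beta-alanyldopamine, that it forms enzymatically during the assay, and that the tagged protein is the enzyme responsible. The authentic standard establishes the product's identity. The boiled blanks account for both nonenzymatic formation and product already present in the heads, which leaves the source of the enzyme as the step to examine.

The strongest alternative is that the driver brings in activity of its own, since there is no driver-only mutant group. Both ebony and the usual repo-GAL4 insertion lie on the third chromosome, so a driver chromosome retaining wild-type ebony would restore activity in exactly the rescue group, even if the construct were dead. However, the rescue flies are specified as homozygous for the coding deletion, which excludes that allele. GAL4 could not induce a substitute enzyme either, because the fly has no other such synthase. Undetectable activity in both mutant groups also argues against background from the extract or associated microbes. A driver-only group would therefore have no credible alternative left to test.

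The tag might still reduce catalytic efficiency, with strong glial expression masking the loss. Matching total protein does not match the amount of Ebony, so the assay cannot show that the tagged and native enzymes perform equally. The question, though, is only whether the construct makes active enzyme, and overexpression cannot produce clear activity from an inactive protein. Five extracts per genotype are ample for a contrast between clear and undetectable.

Given the supposed result, there is no appreciable risk of crediting an inactive construct. The protocol can proceed as drafted, and the construct can be recorded as enzymatically active without recloning.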